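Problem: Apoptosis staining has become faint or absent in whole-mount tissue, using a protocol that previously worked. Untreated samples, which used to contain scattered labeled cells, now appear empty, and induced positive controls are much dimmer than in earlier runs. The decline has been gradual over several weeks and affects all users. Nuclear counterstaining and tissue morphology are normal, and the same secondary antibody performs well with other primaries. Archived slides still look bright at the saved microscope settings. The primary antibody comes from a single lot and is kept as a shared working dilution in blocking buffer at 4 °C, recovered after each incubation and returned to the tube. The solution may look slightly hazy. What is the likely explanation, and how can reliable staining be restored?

The shared primary has most likely deteriorated. Each reuse removes and dilutes antibody, and the haze suggests microbial growth in the blocking buffer. That fits a gradual decline for all users, while the other checks largely clear the secondary and microscope.

Discard the working solution, since filtering or topping it up won't reliably rescue it, and replace the blocking buffer too. Make a fresh dilution from the concentrated stock at the original ratio and incubate overnight at 4 °C. Test it on induced tissue, untreated tissue and a no-primary control, using the saved microscope settings. Bright controls and the return of scattered cells in untreated samples confirm the diagnosis.

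If staining stays weak, the stock itself may have suffered from warming or repeated thawing, so try a new or borrowed vial. If that also fails, make fresh fixative and detergent solutions, and check the induction independently with TUNEL.

From now on, dilute the primary for each run and use it once. Small tubes with 50 to 100 µl keep this affordable. Store the stock as the supplier directs, in aliquots if appropriate. If reuse is unavoidable, add 0.02% sodium azide, date the tube and retire it after two or three uses. Include a positive control in every run, and repeat experiments from the affected weeks, because their negatives and counts are unreliable.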